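Scores mislead when something other than the intended property can push them up.

In fluorescence anisotropy, a probe tumbles more slowly on binding its protein, and the reading rises. DNA and RNA in a cell extract also raise it, probably by increasing viscosity, so an extract can appear to contain protein that it lacks.

In learning experiments, picking the less valuable option counts as exploration. After the payoffs switch, sticking with a former favourite produces those same picks, and people with strong habits appear curious. Neither score reveals which source produced it.

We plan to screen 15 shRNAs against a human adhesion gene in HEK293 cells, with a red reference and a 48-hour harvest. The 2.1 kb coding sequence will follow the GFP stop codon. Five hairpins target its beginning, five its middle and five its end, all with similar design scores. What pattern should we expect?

The sets differ in location, and a trait that contributes to a readout can separate otherwise equal groups. Residual green is our score, with distance from GFP acting as the nucleic acid or habit does, by a mechanism not yet established. Expect a scattered trend towards poorer knockdown at the far end, which could cost us good hairpins.

A long insert can understate knockdown, and sharing it does not ensure a fair ranking. Proceed as follows.

1. Divide the target into fragments of about 400–650 bp, overlapping at a shared site where possible.
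2. Clone each separately, in the sense orientation, directly after the stop codon.
3. Test each hairpin on its fragment, with that fragment's empty-vector and non-targeting controls.
4. Treat differences smaller than the disagreement between overlapping fragments as ties, and confirm finalists on the native transcript.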